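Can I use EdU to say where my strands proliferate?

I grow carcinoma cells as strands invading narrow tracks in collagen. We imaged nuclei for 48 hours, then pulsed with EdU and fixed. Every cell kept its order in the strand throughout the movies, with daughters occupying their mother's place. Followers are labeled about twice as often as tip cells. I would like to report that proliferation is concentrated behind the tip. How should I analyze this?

Divide EdU-positive nuclei by total nuclei at each rank, and plot those fractions with confidence intervals across independent experiments. That ordinary analysis suits your strands, and it supports your reading.

EdU misplaces divisions when cells change position between replication and mitosis. In some 3D strands, followers finish S phase and overtake their neighbors during G2, so the tip hosts more divisions than its labeling suggests. That situation calls for G2/S ratios and G2 profiles split by age, because two-color FUCCI lumps the two phases together. Reports of the behavior vary, which makes it worth checking for overtaking in each system.

Your movies already supply that check. No cell changed order in 48 hours, so a cell that replicates as a follower also divides as a follower. You do not need extra phase stains or a drift model.

Report the higher S-phase fraction behind the tip, with the usual assumption that S lasts about equally long at each rank. Mention the stable order, and look at it again if you change the matrix.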